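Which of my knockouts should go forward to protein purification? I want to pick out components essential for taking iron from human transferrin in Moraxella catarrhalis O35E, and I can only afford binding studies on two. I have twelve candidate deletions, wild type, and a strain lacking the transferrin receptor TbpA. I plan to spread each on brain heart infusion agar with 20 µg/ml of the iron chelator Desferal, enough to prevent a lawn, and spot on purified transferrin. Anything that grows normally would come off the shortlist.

Best answer: That screen would discard TbpA itself. In O35E on this agar, the receptor mutant grows like wild type on transferrin at 20 µg/ml, despite the clean background. At 30–50 µg/ml it shows no visible growth, while wild type grows fully.

Set your conditions with those two strains first. Spread them separately on 10, 20, 30, 40 and 50 µg/ml Desferal, using 100 µl of unstarved log-phase culture at OD600 0.05. Spot 5 µl of 50 mg/ml iron-loaded transferrin beside buffer, and incubate overnight at 37°C with 5% CO2. Accept concentrations where only wild type grows, and only on the protein.

Then screen at both ends of that range, because the top alone can exaggerate a gene's importance. O35E lacking the iron transporter CopB grows weakly at 30 µg/ml but fails at 40–50. Weak growth where the receptor mutant fails suggests an accessory role. Include human lactoferrin, since a defect on both proteins suggests a shared function.

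Give your purification slots first to candidates that fail on transferrin at both ends and still grow on lactoferrin.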